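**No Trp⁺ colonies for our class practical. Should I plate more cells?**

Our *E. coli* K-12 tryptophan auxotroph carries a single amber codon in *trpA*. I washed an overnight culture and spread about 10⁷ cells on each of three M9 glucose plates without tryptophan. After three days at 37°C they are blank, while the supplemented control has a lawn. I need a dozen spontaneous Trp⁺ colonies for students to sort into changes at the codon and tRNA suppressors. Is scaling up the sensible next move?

The usual answer is to plate more cells on the same medium, and its weakness is that it assumes the mutants could grow there. That can fail when a pathway has been deleted and rescue depends on a makeshift replacement, such as a degradative enzyme running backwards. Such a route may need several times the standard amount of substrate, so you would raise that concentration before increasing cell numbers.

Your strain, however, has an amber codon in an otherwise complete gene. Both classes you want restore full-length TrpA, so the cells will make tryptophan through the native pathway, which M9 supports well. Particular base substitutions are rare enough that 3 × 10⁷ cells can easily include none. Go ahead and scale up.

1. Start about ten cultures of 5 mL each from separate colonies, in medium containing tryptophan, and grow them to saturation. Separate cultures give you independent mutations.
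2. Wash the cells twice in M9 salts to remove the supplement, and concentrate them.
3. Spread roughly 10⁹ cells from each culture on your existing M9 glucose agar. Plate dilutions on supplemented agar to obtain viable counts.
4. Streak a Trp⁺ strain on a spare selective plate to check the batch.
5. Incubate at 37°C and inspect daily for about five days. Pick small colonies as well as large ones, since suppression can be partial.
6. Purify each isolate on agar without tryptophan, and record which culture it came from.
7. Have the students sequence across the amber site. An isolate that grows while retaining the stop codon is a candidate tRNA suppressor, which they can confirm with a second amber marker.

If you end up short of a dozen, use the colony yield per viable cell to estimate how many more cultures to plate. The M9 recipe can stay as it is.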